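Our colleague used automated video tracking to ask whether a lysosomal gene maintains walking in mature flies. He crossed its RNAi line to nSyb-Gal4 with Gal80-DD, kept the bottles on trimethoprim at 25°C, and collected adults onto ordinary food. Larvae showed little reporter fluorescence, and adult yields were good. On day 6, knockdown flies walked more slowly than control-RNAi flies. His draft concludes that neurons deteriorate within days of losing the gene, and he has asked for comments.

A walking trace comes from a nervous system that was first built and then maintained, and a fault in either process can slow it. Here the RNAi may have acted throughout development, because drug-stabilized Gal80-DD restrains nSyb-Gal4 incompletely at 25°C. Good yields do not settle the matter, as impaired flies can still eclose. Nor does faint fluorescence, as expression too weak to see can still produce effective RNAi.

The essential revision is to repeat both crosses at 18°C on food containing 1 mM trimethoprim. He should keep them cool until eclosion, then house the adults at 25°C without the drug. Tracking should start on day 1, alongside a climbing test, and continue weekly. He should also score the expected lysosomal defect in larval, day-1 and older neurons.

A normal start followed by worsening would support a maintenance role. A deficit on the first day would suggest continuing leak. The regimen has had little testing across lines, so these checks matter, and even a clean result warrants saying only that developmental knockdown was strongly reduced.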